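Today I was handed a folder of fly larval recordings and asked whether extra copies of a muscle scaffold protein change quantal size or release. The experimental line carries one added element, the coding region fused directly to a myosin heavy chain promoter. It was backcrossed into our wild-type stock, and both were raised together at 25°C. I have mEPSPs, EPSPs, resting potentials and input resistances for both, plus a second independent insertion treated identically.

I'll compare each insertion directly with the matched wild type. Muscle expression makes me pause because a Gal4 driver can reduce quantal size and raise quantal content by itself, particularly around 30°C, which makes driver-only larvae the necessary baseline. Here the promoter runs the coding region directly. There is no Gal4 in these animals, so the ordinary comparison is the right one.

First, I'll apply the same recording quality criteria to every genotype, using resting potential and input resistance. I'll also confirm that the muscle recorded and the bath calcium were consistent across the folder.

Second, I'll average the minis and the evoked responses within each junction, then divide mean EPSP by mean mEPSP to get quantal content. Each junction contributes one value per measure, and I'll keep track of which junctions share a larva.

Third, I'll test mini amplitude, EPSP amplitude and quantal content against wild type, reporting effect sizes with confidence intervals. Agreement between the two insertions would argue against an effect of where the construct landed.

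Fourth, if minis are smaller, I'll express their size and the quantal content as ratios to wild type, m and q. Full compensation would put q near 1/m and leave the EPSP unchanged. A q between 1 and 1/m would be partial, and a q at or below 1 would mean none. If minis are unchanged and quantal content moves, I'll describe that as altered release.

Last, I'll look at input resistance alongside any change in mini amplitude, since a leakier muscle gives smaller potentials without any change in receptors.

Had these larvae grown at 29–30°C, I would want a cooler repeat of any failed compensation. They were already at 25°C, so I can go ahead with the recordings I have and write up the result.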